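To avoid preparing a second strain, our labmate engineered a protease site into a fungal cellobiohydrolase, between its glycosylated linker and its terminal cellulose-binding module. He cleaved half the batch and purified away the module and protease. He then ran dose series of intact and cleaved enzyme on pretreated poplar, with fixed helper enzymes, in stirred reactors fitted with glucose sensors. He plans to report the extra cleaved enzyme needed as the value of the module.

Reported that way, the number could credit the module with several times its net benefit. Proteolysis here leaves the same glycosylated tail as a genetic deletion, and such a tail can drag performance below that of the catalytic core alone. Sensor traces from two proteins cannot separate these effects.

He needs a third, linker-free preparation from the same host. Its end should fall a few residues beyond the core's final helix and any remaining folded structure, since trimming too closely can cost stability. He should measure melting temperatures, lengthen the core if it is unstable, and keep the reactors well below the lowest value.

For each form, he should cover at least a hundredfold span of molar doses and find the dose reaching a shared glucose target at the same hour. Dividing core by intact gives the net benefit of module plus linker. Dividing cleaved by core gives the tail's effect.

Evidence for a tail penalty is mixed, so he should test it with replicates at several targets. If it holds, both ratios belong in the report, with the net benefit first.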